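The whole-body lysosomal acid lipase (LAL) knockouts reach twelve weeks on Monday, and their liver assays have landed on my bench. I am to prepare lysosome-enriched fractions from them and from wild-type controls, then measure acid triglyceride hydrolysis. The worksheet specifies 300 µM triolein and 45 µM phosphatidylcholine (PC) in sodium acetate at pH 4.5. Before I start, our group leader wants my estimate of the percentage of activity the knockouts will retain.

My first instinct is to say very little, but with this worksheet the answer could be roughly 100%. PC alone gives LAL none of the negative charge it needs, and liver has other acid lipases that manage without it. Compensation or differences between the fractions may close the gap further. Support for that figure is thin, so I will offer it as a forecast to test.

To reveal the deficiency, I must change the emulsifier, since extra mice would not help. I will substitute 45 µM PC/phosphatidylinositol (3:1 molar) and include 17 µM bis(monoacylglycero)phosphate. The worksheet version stays only as a way of studying the other lipases.

After checking enrichment in the fatty knockout livers and the controls, I will split each preparation across both substrates, using 50 µg protein for an hour at 37 °C. Whatever 20 µM Lalistat 2 removes relative to vehicle counts as LAL, and I will list the resistant rate separately. I expect a wider genotype gap with the charged lipids and almost no Lalistat response in knockouts.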